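An immunologist would naturally assume that overnight stimulation gives the clearest comparison of two T cell receptors. Yet the activation marker CD69 climbs towards a plateau, allowing the weaker receptor to catch up. A difference obvious at four hours disappears. In general, extra time can erase the very thing being sought.

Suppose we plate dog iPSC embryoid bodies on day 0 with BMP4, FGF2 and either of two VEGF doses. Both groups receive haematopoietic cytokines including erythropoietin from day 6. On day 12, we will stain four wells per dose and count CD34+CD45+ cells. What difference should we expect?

| Receptor assay | Dog culture |
|---|---|
| Two receptors | Two doses |
| Early CD69 gap | Any early gap in progenitor yield |
| Overnight reading | Day 12 staining |
| Both reach a ceiling | Both fall towards zero |

Expect few or no double-positive cells at either dose, inviting the unsupported conclusion that dose is irrelevant. Only the pattern matches, since the reason for this loss is unknown. Unlike the overnight assay, the late stain cannot even show whether the target ever appeared.

Canine CD34+CD45+ cells, which seem primitive, are most evident on days 6–7, when round cells first detach and the cytokines have barely arrived. They can be absent by day 9, however crowded the medium later becomes. Compare yields per well on day 7, with daily samples on days 5–9 in case dose shifts the peak.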